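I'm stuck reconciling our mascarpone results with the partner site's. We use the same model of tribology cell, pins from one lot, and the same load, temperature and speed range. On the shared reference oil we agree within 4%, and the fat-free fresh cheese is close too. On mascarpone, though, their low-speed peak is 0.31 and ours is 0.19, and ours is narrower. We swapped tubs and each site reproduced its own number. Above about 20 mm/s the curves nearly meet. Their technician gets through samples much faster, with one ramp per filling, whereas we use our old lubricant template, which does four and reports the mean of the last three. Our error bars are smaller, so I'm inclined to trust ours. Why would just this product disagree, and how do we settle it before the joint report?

You are most likely measuring different states of the mascarpone. Their single ramp captures the fresh product, while your template discards that ramp and reports material already worked by the contact. Sliding probably merges the fat droplets into a film on the surfaces, lowering and narrowing the peak. The oil has no structure to break, and the fat-free cheese has no fat to release. At higher speeds, entrained fluid carries more of the load, so the curves converge.

Pull up your first ramps, if they were saved, and ask the partner to run four on one filling. If your first gives about 0.31 and their later ones about 0.19, it's settled. If a gap remains, match the time from fridge to test, since their faster turnaround could leave the fat colder and firmer. Then compare loading, any run-in step and cleaning.

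Your smaller error bars don't make your value more correct, because repeated ramps on a worked sample naturally agree well. For the report, have both sites run five fresh fillings from one batch, with four ramps each, the same equilibration time and no run-in with the sample present. Give the mean of ramp 1 as the representative curve, since it is closest to the intact product. Show ramps 2 to 4 separately as a measure of shear stability, with all errors calculated between fillings. If time is short, compare first ramps only, as both sites already run those.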